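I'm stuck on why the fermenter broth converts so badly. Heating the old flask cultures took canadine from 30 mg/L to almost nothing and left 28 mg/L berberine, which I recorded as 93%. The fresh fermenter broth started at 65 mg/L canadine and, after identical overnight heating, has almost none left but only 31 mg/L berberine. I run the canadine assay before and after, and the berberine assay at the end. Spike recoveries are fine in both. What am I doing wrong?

My best bet is that the 93% is too high, because you don't measure berberine before heating. Canadine oxidizes on standing, so the old cultures may already have contained a good deal of berberine, which you then credited to the heating. If they started with 14 mg/L, their true yield was about 47%, essentially the same as the fermenter's apparent 48%, which may also be inflated. Spike recoveries wouldn't reveal this.

Measure both compounds in unheated and heated portions of each broth, using retained samples if you have them. Yield is berberine gained divided by starting canadine, and their molecular weights are close enough to use mg/L. Weigh the vessels before and after, since evaporation also inflates the result.

Overnight may also be too short. Canadine disappears long before berberine finishes forming, probably because intermediates oxidize slowly, so some missing material may be recoverable. Heat replicate capped aliquots at 98 °C with equal air headspace, sampling at 0, 4, 12, 24, 36 and 48 hours. Count the shortfall as loss only once berberine levels off. An early, low plateau suggests side products, so try 15 °C cooler.

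If the fermenter's net yield is still lower, the broth difference is real. Yields can range from about a third to 80% between broths, for unclear reasons. Extract any solids with acidic methanol to recover bound product, then compare broth adjusted to the flask pH with broth diluted twofold. Should neither help, capture the canadine on resin and oxidize it after cleanup.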